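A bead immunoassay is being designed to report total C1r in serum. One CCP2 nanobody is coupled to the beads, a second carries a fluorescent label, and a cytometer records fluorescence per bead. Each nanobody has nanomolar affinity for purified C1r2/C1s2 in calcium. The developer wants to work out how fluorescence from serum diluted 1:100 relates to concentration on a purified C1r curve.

Fluorescence requires both nanobodies to bind, so apparent concentration is roughly f × total concentration, where f is the fraction with both epitopes accessible. For free C1r, f approaches one. In serum, assembly with C1s and C1q probably pushes f toward zero, however tightly purified tetramer binds. Dilution may not restore it, whatever equilibrium arithmetic predicts. Because assembly needs calcium, chelation should raise f. Therefore, dilute serum and standards in buffer containing 5 mM EDTA and no added calcium. This extrapolates from limited ELISA evidence, so verify that EDTA brightens serum beads without brightening the standards.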